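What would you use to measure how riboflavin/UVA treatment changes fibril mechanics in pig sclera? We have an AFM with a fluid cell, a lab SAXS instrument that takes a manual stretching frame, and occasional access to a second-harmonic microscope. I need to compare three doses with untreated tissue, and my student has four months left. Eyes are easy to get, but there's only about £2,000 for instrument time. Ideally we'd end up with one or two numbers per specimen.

I'd use SAXS with the stretching frame, because the D-period directly reports fibril strain in hydrated tissue. Take fibril strain per unit tissue strain as your main number. Add an inexpensive load cell and you also get an apparent fibril modulus.

Cut strips about 4 by 15 mm from a consistent position and orientation, aiming for six to eight eyes per group. Soak in 0.1% riboflavin for 30 minutes, then try 365 nm at 3 mW/cm² for 15, 30 and 60 minutes, keeping controls equally hydrated. UVA mainly treats the outer few hundred micrometres, so thin all strips from the inner side to avoid diluting the effect.

Measure at four or five strains up to about 8%, tracking ink marks and allowing a fixed relaxation time. Enclose the strips between thin films with a little PBS, since drying shifts the D-period. Check whether treatment also shifts the starting period, your zero for strain, and if so compare absolute D too.

Spend the first fortnight comparing untreated and top-dose tissue. Thirty-two strips with five 15-minute exposures need 40 hours before mounting and relaxation, so check that against your rate.

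If the peaks are too weak or the cost too high, switch to AFM in PBS with a colloidal probe, accepting that it measures local indentation stiffness. Save the second-harmonic microscope for checking crimp and alignment.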